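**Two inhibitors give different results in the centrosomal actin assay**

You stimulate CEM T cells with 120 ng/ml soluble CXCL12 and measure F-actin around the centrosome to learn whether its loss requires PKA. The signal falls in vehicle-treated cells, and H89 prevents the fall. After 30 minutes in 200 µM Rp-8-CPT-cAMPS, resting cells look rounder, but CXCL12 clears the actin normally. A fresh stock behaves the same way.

**Possible cause:** Stimulated cells may make enough cAMP to displace the Rp compound from PKA. H89 acts at the ATP site and escapes this competition. Gi coupling is no safeguard, because CXCL12 triggers a fast, partly calcium-dependent cAMP rise in this line. Dismissing the H89 result now risks a false negative.

**Remedy:** Use less chemokine first. Leave the antagonist at 200 µM and run 30 and 40 ng/ml CXCL12 beside 120 ng/ml. Pick a dose that still gives clear actin loss with vehicle, and calculate each loss against unstimulated cells given the same drug.

**Verification:** Test cell-permeant Ht31 (20 µM, one hour) and its inactive control at the full dose. Ht31 detaches type II PKA from its anchors without competing with cAMP. Assign PKA a role if Ht31 blocks the loss, the antagonist works with less CXCL12, and a biosensor places PKA activation first. Report both doses.

**If the problem persists:** This explanation rests largely on drug effects in one cell line. Investigate H89's other targets if actin still clears while the biosensor shows PKA suppressed.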